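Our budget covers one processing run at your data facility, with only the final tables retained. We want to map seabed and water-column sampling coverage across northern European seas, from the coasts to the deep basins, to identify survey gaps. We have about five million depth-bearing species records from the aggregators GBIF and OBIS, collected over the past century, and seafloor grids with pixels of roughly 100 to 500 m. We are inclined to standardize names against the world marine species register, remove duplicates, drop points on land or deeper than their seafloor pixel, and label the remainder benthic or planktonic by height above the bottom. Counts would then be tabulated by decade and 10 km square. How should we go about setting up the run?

Standardizing names merges synonyms, which changes species totals but hardly affects where and when anyone sampled, provided unmatched names stay in. Removing duplicates is needed because GBIF and OBIS share many datasets, and matching on taxon, date, position and depth will preserve separate levels of a vertical profile. Old positions can be wrong by a kilometre or more, but that mostly moves records within a 10 km square or into its neighbour.

The seafloor filter is much less forgiving, because it also selects by habitat. A pixel gives one depth for a whole patch, while a grab or core lies on the actual bottom. On a five degree slope, depth changes by about 44 m across a 500 m pixel, so a perfectly recorded sample can be 22 m deeper than the grid value. Position errors, tides and sounding errors add further scatter, even on flat ground. If that scatter is roughly symmetrical, about half of true bottom samples will fall below the grid and be deleted, while plankton collected well above it will pass, although findings on such losses vary from one research group to another.

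The land mask does something similar along the shore, where mixed pixels can swallow intertidal and narrow fjord stations. You therefore risk mapping benthic and coastal gaps that your own cleaning created. With only final tables retained, you could not distinguish those from unsurveyed places or recover the records. I am confident about the direction of this bias, though its size depends on your data.

Set up the run with those two deletions replaced by flags. Count records near the bottom, on either side, as benthic, using a tolerance that grows with depth, local relief and positional uncertainty, and assign near-shore land points to the adjacent sea. Then make the final tables carry separate counts for accepted, tolerance-rescued and grossly mismatched records in every square and decade. That lets you check whether an apparent gap survives the cleaning choices before anyone sends a ship there.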